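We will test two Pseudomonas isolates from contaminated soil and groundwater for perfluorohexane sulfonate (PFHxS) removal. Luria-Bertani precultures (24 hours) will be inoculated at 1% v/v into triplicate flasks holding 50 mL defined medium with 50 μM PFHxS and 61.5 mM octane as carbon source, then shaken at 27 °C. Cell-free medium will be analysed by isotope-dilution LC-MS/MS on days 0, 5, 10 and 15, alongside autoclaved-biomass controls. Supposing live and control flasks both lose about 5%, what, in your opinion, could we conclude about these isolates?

Let's start with the octane, since a solvent that damages membranes could give us a false negative. Our 61.5 mM is about 1% by volume, but octane dissolves in water only to a few micromolar, so nearly all of it sits in a separate phase. It does enter membranes, but with a log P near 5 it is much gentler than solvents such as toluene. To explain our result it would have to stall both isolates, and pseudomonads commonly tolerate an octane phase, with many growing on it. That makes toxicity unlikely. Whether these particular isolates use octane is something turbidity or plate counts during the run will tell us.

Now we compare the losses. Five percent is 2.5 μM, and it disappears equally with dead biomass. That fits modest sorption to cells, glass or the octane interface, or ordinary analytical variation. PFHxS is also very resistant to biological attack, so we need no hidden failure to explain its persistence.

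We would conclude that neither isolate measurably removed PFHxS beyond the killed control over 15 days under these conditions. The shared 5% is not evidence of biodegradation. With growth recorded, that is a sound negative for this medium and substrate, though it leaves other conditions untested.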